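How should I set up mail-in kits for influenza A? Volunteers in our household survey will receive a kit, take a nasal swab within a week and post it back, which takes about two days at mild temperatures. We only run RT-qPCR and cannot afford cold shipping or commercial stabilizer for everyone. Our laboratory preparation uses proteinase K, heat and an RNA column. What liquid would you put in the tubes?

Most people would mail transport medium and save the protease for arrival, fearing it would spoil. That gives nasal RNases the whole return trip. Dilute proteinase K actually lasts roughly a fortnight in water at room temperature, so mail 1 mL at 0.4 mg/mL in nuclease-free water. Within three days of collection, give the closed tubes half an hour at 37°C and half an hour at 75°C. This rests on limited SARS-CoV-2 evidence, so verify influenza inactivation, check stability in nasal fluid at postal temperatures, and compare paired swabs.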